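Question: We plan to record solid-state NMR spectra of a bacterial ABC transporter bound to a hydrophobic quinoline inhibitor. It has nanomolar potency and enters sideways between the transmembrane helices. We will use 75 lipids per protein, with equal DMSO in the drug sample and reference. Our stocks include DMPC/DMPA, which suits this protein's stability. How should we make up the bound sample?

Best answer: Most people would first worry about DMSO shifting the peaks, but your matched reference accounts for that.

I would look at the journey, since your compound must pass through another material before it can bind. Whenever delivery is indirect, a potent molecule can seem inert simply because too little arrives. Spraying the active hormone JA-Ile onto plants that lack it can fail to restore their fertility, possibly because it never gets to the anthers inside closed buds.

Your bilayer is the bud, and the pocket is the anther. You could spend days recording mostly uninhibited protein, then conclude that inhibition barely changes its structure.

For this system, substantial inhibition can take a 300-fold excess in DMPC/DMPA, but only tenfold in native-like POPE/POPG. Poor penetration is a plausible, unproven explanation. So pick lipid and dose together. Make small batches in DMPC/DMPA (9:1) and POPE/POPG (4:1), and measure ATPase activity from equimolar inhibitor to at least 300-fold. Preincubate for an hour at room temperature, and normalise each series to its own solvent control.

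Prefer switching lipids to piling in drug: at your lipid ratio, a 300-fold excess could make up 80% of the membrane's molecules. If POPE/POPG responds at a low dose and preserves basal activity and the spectral fingerprint, use that verified dose and record a new drug-free reference in those lipids.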